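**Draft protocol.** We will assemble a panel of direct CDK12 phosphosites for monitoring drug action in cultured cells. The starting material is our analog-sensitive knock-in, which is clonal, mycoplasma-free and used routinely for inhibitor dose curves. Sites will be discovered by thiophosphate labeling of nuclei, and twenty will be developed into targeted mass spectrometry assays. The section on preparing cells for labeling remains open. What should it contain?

**Comments.** The draft gives an established tool a new duty: a system chosen because it can be turned off must now manufacture the analyte. Such transfers can fail on quantity alone, as a small enzyme pool, or a target pool already largely modified, yields little new product.

Your dose curves therefore don't vouch for discovery. CDK12 knock-in nuclei can label too feebly to reveal many real sites, though the reason is unsettled. You could be left choosing twenty markers from scarcely twenty candidates. Unless native labeling proves strong and recovers known substrates, supply extra kinase for discovery, and reserve the original line for testing each marker's drug response. I suggest this wording:

1. Express tagged CDK12-AS in the knock-in, and confirm increased expression by immunoblot.
2. Immunoprecipitate the tagged kinase and verify that it carries cyclin K.
3. Label at least two nuclear preparations, about 1 mg protein each, with 100 µM 6-PhEt-ATP-γ-S for two hours at 30°C. Include wild-type nuclei with analog and overexpressing nuclei with ordinary ATP.
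4. Alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. Proceed to discovery when the extra kinase clearly raises specific labeling above the knock-in alone.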